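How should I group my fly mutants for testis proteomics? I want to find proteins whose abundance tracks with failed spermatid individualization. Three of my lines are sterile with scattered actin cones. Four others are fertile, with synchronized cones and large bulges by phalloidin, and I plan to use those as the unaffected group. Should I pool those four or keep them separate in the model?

The usual way to assign groups is by fertility and phalloidin, but that can put badly affected lines among your negatives. Working cysts keep a male fertile, while cones can migrate through cysts that never individualize. A line could hide failure in about half its cysts and dilute the very contrast you want. There is too little evidence to say how likely that is, so keep the four separate and verify their labels before running samples.

Get transmission electron micrographs of testis cross-sections from several males per line, aged two to four days, plus matched controls. Use only central cysts with differentiated mitochondrial derivatives and a dark major derivative, letting the controls show how many immature cysts slip in. Tally cysts with axonemes sharing cytoplasm. Make a second tally for cysts whose spermatids are enclosed but retain excess cytoplasm.

A line belongs in the unaffected group only if both fractions per male match controls within a tolerance decided in advance. Model partly defective lines using their measured fractions, and leave unsectioned lines out of that group.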